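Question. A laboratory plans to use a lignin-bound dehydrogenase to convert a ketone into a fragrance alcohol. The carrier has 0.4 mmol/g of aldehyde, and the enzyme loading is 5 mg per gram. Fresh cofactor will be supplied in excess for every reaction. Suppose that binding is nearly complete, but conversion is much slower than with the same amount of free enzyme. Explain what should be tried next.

Model answer. Cofactor shortage, the first suspect in a sluggish dehydrogenase reaction, is excluded by the fresh excess.

The important feature is that a dilute molecule faces a large, mostly unmodified solid. Numerous weak interactions with such a surface can add up to strong binding that nobody intended. For example, beads used to hold vesicles during RNA loading adsorb the RNA themselves, inflating the apparent cargo unless they are blocked first.

Here lignin is the adsorbing solid, and nearly complete uptake exaggerates how much working enzyme has been installed. Attributing the slow reaction to too many covalent bonds would lead the laboratory to thin out the aldehydes further, and perhaps to discard the route.

It should move the other way. Sparse functionalisation of lignin can greatly reduce activity, probably because the enzyme suffers more from exposed hydrophobic surface than from multipoint attachment. The next trial should use about 1.5 mmol/g, with loading and time unchanged, and measure activity per gram of washed solid. Carrier reduced with borohydride before enzyme addition should be run alongside. Strong binding to this control, with continued poor activity on the test carrier, argues for masking the backbone. This is done with 10 mg/mL polyethyleneimine overnight at pH 10, followed by reduction, washing and an hour of enzyme binding in 10 mM phosphate at pH 8.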